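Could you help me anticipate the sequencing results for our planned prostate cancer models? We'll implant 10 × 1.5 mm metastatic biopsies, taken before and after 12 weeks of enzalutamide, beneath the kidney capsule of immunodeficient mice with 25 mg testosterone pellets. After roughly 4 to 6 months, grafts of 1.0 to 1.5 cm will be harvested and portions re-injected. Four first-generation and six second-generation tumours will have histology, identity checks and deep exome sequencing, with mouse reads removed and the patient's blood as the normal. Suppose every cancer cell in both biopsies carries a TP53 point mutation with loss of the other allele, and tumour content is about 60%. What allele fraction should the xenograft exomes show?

The TP53 mutation should appear at an allele fraction close to 100%, roughly 95 to 100% in practice, in both first- and second-generation tumours and from either biopsy.

The cancer cells have no wild-type copy, so the wild-type reads in the biopsies come from normal human cells. At 60% tumour content, with one mutant copy per cancer cell and two normal copies per other cell, the biopsy fraction is 0.6 divided by 1.4, or about 43%. If the mutant copy has been duplicated, it is about 60%. Over months of growth, the human stroma and blood cells are largely lost and replaced by mouse cells. Once you remove the mouse reads, nearly everything left at that position comes from the cancer.

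Engraftment and passage can favour particular subclones, so it is reasonable to ask whether that could shift the figure. It would require cancer cells that differ at TP53, and under your assumption they all carry the mutation and have all lost the other allele. Whichever subclone takes over has that same genotype, and it has no wild-type copy to recover. Selection could change the fractions of subclonal mutations elsewhere, but it leaves this one alone, as would any selection by enzalutamide.

A few reference reads may remain from surviving human stroma or imperfect mouse filtering, but all ten tumours should look essentially homozygous for the mutation.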